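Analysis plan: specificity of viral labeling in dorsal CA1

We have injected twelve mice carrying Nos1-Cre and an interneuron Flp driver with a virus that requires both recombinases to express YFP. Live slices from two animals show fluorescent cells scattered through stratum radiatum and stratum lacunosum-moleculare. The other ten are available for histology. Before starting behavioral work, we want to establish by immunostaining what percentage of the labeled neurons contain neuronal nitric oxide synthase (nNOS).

The primary estimate will come from tissue fixed briefly in 1% paraformaldehyde (PFA) in 0.1 M phosphate buffer, pH 7.4. Routine 4% PFA can conceal about half of the detectable nNOS-positive somata, probably by masking epitopes, and would make accurate targeting look leaky. Primary samples will therefore never encounter 4%, even during perfusion.

Because the best duration is unsettled, we will pilot immersion of fresh blocks for one, two and four hours at 4°C. We will adopt the shortest time that preserves structure and YFP throughout. Blocks will be washed promptly, embedded in agarose and cut at 50 µm. Evidence for the size of the gain is limited, so comparison blocks fixed in 4% will join the same staining batch. Stimulation history will be matched.

For each mouse, we will report the fixation and 100 × double-positive somata / all YFP-positive somata. Thin confocal planes will separate each cell's signal from neighboring pyramidal dendrites, which also stain after light fixation. We will treat the percentage as a lower bound, since some neurons stain only in their processes.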